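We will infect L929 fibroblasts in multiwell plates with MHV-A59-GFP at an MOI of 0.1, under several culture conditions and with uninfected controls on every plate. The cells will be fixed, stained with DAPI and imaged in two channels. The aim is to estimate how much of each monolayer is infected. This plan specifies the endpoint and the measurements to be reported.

Some syncytia in this system show no GFP, probably because dying cells lose it, and a GFP-only score counts their nuclei as uninfected. Their frequency is unmeasured, and not every dark cluster is necessarily infected and fused.

A pilot will image GFP and Annexin V hourly for 48 hours. We will fix near the GFP peak, expected at 20–24 hours, before Annexin V climbs steeply.

Alongside GFP area and cell number, we will count syncytia from DAPI alone, defined as unusually tight nuclear clusters more than 40 μm across. Outlines must match those seen by eye, uninfected wells must give few hits, and 10 μM remdesivir must lower the count toward that background.

Because a gain in accuracy has not been demonstrated, we will compare GFP-negative clusters in infected and equally dense uninfected wells, ideally with viral antigen staining. Similar counts will lead us to retune the detection or substitute antigen staining. If dark clusters are rare, GFP with nuclear counts will suffice. If they are common and infection-specific, we will retain all three measurements.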